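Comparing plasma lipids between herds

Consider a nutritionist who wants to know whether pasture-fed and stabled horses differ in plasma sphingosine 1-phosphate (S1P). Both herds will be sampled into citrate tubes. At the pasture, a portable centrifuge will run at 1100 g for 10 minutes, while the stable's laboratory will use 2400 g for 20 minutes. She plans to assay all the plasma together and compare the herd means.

Preparation alone could separate these means. Residual platelets raise S1P considerably, yet harder spinning does not always lower it: in healthy human citrate plasma, prolonged hard spins raise it slightly. Laboratories disagree on the direction, so it should be checked in these horses.

Divide several animals' blood between both settings, then measure platelets and S1P. Where platelets remain plentiful, centrifuge the separated plasma at 15,000 g for 10 minutes before freezing, and compare again. Then prepare both herds identically, starting with one prompt 10-minute spin at 1000–2000 g.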